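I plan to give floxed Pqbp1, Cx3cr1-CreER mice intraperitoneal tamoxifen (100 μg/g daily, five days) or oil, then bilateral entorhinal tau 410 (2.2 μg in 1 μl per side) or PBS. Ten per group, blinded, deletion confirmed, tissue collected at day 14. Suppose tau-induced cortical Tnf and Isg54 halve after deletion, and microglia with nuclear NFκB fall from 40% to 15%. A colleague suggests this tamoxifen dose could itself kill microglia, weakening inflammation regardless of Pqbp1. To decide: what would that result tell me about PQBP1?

The two readouts respond to different things. Cortical Tnf and Isg54 depend on both the number of responding cells and their output, so losing microglia could lower them. Nuclear NFκB is scored as a fraction of the microglia present, so indiscriminate killing would leave it near 40%.

For death alone to halve the transcripts, roughly half the responding microglia would have to be missing at day 14. Taking the NFκB fraction from 40% to 15% would require selective loss of about three quarters of the activated cells. Five days at 100 μg/g is an ordinary adult induction regimen that is not expected to cause such depletion, and microglia repopulate quickly. Substantial killing would also tend to disturb the tamoxifen-treated PBS group. Counting Iba1-positive cells in the sections already being collected would check this directly.

A separate possibility is that tamoxifen dampens signalling in living microglia through estrogen receptors. Since the comparison is with oil, drug exposure and deletion are not formally separated. If PQBP1 were irrelevant, however, the drug would have to suppress both NFκB activation and an interferon-responsive gene by half or more, about two weeks or longer after dosing. Some residual effect is possible, particularly if tau follows the last dose immediately, but one that large is the less likely explanation. Tamoxifen-treated Cx3cr1-CreER mice with wild-type Pqbp1, given tau, would measure it and also cover effects of Cre activation.

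The result would therefore support the conclusion that PQBP1 in microglia, possibly with other Cx3cr1-expressing macrophages, is needed for a substantial part of the inflammatory response to injected tau. Microglial killing is an unlikely explanation. The remaining response could reflect undeleted cells or other sensing pathways, and the experiment would not by itself show that PQBP1 binds tau directly.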